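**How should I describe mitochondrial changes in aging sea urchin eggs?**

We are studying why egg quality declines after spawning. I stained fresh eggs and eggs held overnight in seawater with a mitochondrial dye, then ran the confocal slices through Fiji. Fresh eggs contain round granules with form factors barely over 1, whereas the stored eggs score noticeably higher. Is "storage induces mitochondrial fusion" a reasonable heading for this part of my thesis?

**Accepted answer**

Measure how big the mitochondria are by a separate technique, ideally transmission electron microscopy, before choosing that heading. Fix eggs at the same ages you imaged, using several females. Trace roughly 100–150 profiles per group and take the distance between the two farthest points on each outline. Sections pass through mitochondria at random, so examine the whole spread of values along with the mean for each female.

You need this because your granules have almost nowhere to go but up. The score is perimeter²/(4π × area), which is 1 for a circle. Stretching raises it, but so do budding during fission and fragments lying too close for the confocal to separate. Check your raw slices for those shapes. Aspect ratio shares the same weakness.

Smaller profiles in stored eggs would make your result consistent with fragmentation. Longer ones, together with smooth continuous tubules, would support elongation. Budding is mostly an inferred explanation for rising scores, and you would need to film it to be sure. For now, use "Mitochondria become less circular during storage."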